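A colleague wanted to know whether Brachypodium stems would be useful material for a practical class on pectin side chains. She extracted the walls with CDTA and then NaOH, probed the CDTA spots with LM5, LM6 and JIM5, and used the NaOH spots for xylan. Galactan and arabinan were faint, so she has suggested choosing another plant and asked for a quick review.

Probe the NaOH extract with the pectin antibodies before changing plants. Brachypodium galactan and arabinan signals peak there, so she has probably measured the smaller portion. Extractability depends on lineage: in spikemosses, even homogalacturonan emerges mainly in alkali. Include JIM5, which can still bind after 4 M NaOH despite ester removal, and add LM19 to catch homogalacturonan it misses. For each probe, divide the NaOH signal by the sum from both extracts, using unsaturated spots from equal starting wall mass. Omit an extract only if it repeatedly contributes almost nothing.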